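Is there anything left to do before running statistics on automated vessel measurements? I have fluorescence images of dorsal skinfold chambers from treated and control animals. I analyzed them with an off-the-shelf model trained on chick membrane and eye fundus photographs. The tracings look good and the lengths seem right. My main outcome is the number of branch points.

Zoom in on your thickest vessels first. Such models can trace one wide vessel as a mesh and count one fork repeatedly. This adds little length, so good-looking tracings can hide counts around ten times too high, although evidence for that size is limited.

Have one person mark junctions in those regions without the overlay, using a fixed capillary rule, and calculate automated/manual for each group. Expect one centerline per vessel and one marker per fork. If false junctions are common or differ between groups, count manually, retrain, or use validated length.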